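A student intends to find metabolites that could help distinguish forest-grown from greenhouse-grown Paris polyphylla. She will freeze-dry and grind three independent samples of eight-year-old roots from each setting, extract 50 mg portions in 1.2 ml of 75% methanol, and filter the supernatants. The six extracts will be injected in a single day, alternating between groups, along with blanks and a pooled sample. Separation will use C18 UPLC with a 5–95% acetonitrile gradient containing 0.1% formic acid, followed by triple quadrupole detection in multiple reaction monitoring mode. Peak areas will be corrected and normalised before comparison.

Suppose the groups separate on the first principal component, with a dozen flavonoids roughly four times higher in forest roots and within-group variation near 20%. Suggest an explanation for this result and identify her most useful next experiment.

I'll begin with what the detector counts, which is ions with a chosen precursor and fragment mass at a given retention time. Paris is rich in steroidal saponins, so could greenhouse extracts simply suppress flavonoid ionisation? They would need to lose about 75% of the signal relative to forest extracts across a dozen peaks. Most flavonoid glycosides elute before the major saponins on C18, so I find that unlikely. A dilution series or spike would expose it.

I also wonder whether twelve signals mean twelve compounds. Isomers share transitions, and glycosides can shed sugars in the source and appear as aglycones. That could shorten the list or change some names, but the underlying compounds would still differ between groups.

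Could normalisation create the difference? If she divides by total signal, abundant saponins could shift everything else. However, the denominator would have to differ about fourfold, and most unrelated metabolites would rise alongside the flavonoids. With equal dry masses extracted, she can readily check the raw areas. If there were no real difference, I would expect overlapping groups, since alternating injections spreads drift across both. A fourfold gap against 20% variation is far beyond that.

I therefore read this as real flavonoid accumulation in the forest roots. The likeliest explanation is greater phenylpropanoid synthesis under forest conditions, where lower nitrogen supply, microbial interactions and fluctuating temperature and moisture can favour defensive metabolism. This comparison cannot identify which factor is responsible, or separate forest cultivation in general from this particular site.

Since her aim is to distinguish origins, her most useful next experiment is a targeted assay of these flavonoids in new, age-matched roots from several forests and greenhouses, harvested in the same season. She should confirm identities with authentic standards, quantify with internal standards and matrix-matched calibration, and test whether a threshold fixed beforehand correctly classifies roots from unseen sites.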